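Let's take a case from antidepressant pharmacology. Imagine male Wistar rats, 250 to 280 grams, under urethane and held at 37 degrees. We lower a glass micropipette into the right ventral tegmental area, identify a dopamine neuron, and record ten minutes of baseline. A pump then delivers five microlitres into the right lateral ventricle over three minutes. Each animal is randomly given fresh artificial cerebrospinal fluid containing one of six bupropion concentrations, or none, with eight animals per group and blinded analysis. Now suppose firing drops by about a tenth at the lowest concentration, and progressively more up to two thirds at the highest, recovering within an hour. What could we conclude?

A drug delivered into the lateral ventricle spreads through the cerebrospinal fluid and into the brain, largely bypassing the liver at first. Bupropion blocks dopamine and noradrenaline uptake, and extra dopamine around dopamine neurons can slow them through their D2 autoreceptors.

We might wonder whether five microlitres could itself disturb the recording. However, it is a small fraction of a rat's few hundred microlitres of cerebrospinal fluid, and it arrives slowly. Every group also receives the same volume and anaesthetic, so neither would produce an effect that grows with concentration. Recovery within the hour argues against our having damaged or lost the cells.

Reading these changes against the vehicle group, we can conclude that centrally delivered bupropion inhibits ventral tegmental dopamine neurons reversibly and dose-dependently in anaesthetised male rats, by about a tenth to two thirds over the range tested. This fits uptake blockade followed by feedback inhibition. We could next apply the drug locally to find where it acts, and give a D2 antagonist to test that mechanism.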